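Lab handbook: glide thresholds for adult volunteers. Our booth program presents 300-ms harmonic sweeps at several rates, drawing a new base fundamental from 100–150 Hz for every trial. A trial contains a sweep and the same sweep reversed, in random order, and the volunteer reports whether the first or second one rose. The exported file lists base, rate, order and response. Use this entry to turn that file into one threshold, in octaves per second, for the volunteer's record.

Judgments of pitch direction are pulled by overall pitch height. When someone labels a lone sweep, high sounds attract "up" and low sounds attract "down", however the base is randomized. That situation calls for a comparison among sweeps sharing one range, such as an odd-one-out trial.

Our program already pairs each sweep with its own reversal. Both intervals cover the same frequencies, so a high base raises both together and favors neither button. Keep the task and use the ordinary two-interval analysis.

1. Remove the practice trials, because errors made while learning the buttons say little about hearing.
2. Score a response as correct when it selects the rising interval. Count correct and total trials at each rate, pooling over bases and orders. Every trial contains both directions, so there are no separate sets of rises and falls to fit.
3. Plot proportion correct against log rate. Confirm that the points run from near chance to a plateau, and collect further rates if they do not, since an unbracketed threshold is an extrapolation.
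4. Fit a Weibull function by binomial maximum likelihood, which gives rates with more trials their proper weight. Set the floor at 50%, because there are two equally likely alternatives.
5. Let the lapse rate vary, so that occasional inattention on easy trials does not distort the slope.
6. Read off the rate at 75% correct. If the curve never gets there, record the threshold as unmeasurable, since any number would be a guess.
7. Resample trials within each rate and refit to obtain a confidence interval. This shows how much a repeat session might differ through sampling alone.
8. Save the threshold with the task, criterion, duration and base range, because values obtained under different conventions are not directly comparable.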